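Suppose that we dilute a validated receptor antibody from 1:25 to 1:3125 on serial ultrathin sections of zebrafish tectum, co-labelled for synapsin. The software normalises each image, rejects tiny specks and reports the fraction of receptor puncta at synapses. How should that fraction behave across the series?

This score divides one count by another that the treatment also affects. Such division removes whatever change the two share. RNA sequencing likewise depends on how a divisor behaves: scaling by total reads leaves false trends in genes that don't rise in proportion.

Here dilution can remove both synaptic puncta and puncta overall, so a poor stain could keep a good score. In mouse cortex, limited evidence shows a nearly flat fraction over this range, while detected synapses fall two- to eightfold. Suspect the same in fish.

To check, plot detected synapses per cubic micrometre beside the fraction, keeping one detection cutoff. Choose a dilution that preserves this density, and use the fraction mainly to compare different antibodies against the same target.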